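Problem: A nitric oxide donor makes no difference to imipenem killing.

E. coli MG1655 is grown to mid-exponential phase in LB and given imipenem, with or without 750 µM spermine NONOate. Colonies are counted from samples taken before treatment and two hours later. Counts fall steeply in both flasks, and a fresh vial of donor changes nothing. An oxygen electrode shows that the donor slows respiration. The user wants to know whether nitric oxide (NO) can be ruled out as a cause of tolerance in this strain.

Likely cause: LB can hide the protection. Imipenem killing appears to depend on the proton motive force (PMF). NO inhibits the terminal oxidases, but cells in rich broth seem to maintain PMF by fermenting or using other electron acceptors. Slower oxygen uptake therefore does not show that the membrane has lost its energy.

Remedy: Change the medium before adding more donor.

1. Grow and treat exponential cultures in minimal salts with 0.4% glucose, alongside LB. Keep doses, density and aeration the same. Avoid stationary cells, which may hardly die.

2. Set up untreated, donor-only, imipenem-only and combined flasks in each medium, and follow their growth.

3. Add a positive control of about 50 µM CCCP, an uncoupler, with and without imipenem. Lower the CCCP or donor dose if either kills alone. Bactericidal NO can act synergistically with the drug.

4. Calculate S = final CFU / initial CFU, then protection = log10(S combined / S imipenem alone). Check that imipenem kills well in both media.

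5. After about 15 minutes of NO exposure, read membrane potential with 1 µM DiSC3(5). Use buffer containing amino acids for LB cells and glucose for minimal cells. Higher fluorescence means depolarization. Size each shift against that medium's untreated and depolarized references, because a partial shift may protect little.

Interpretation: Greater depolarization and protection in glucose indicate medium-dependent tolerance. If only CCCP protects, NO probably lowered PMF too little, so check dose, donor decay and detoxification. Killing that continues through strong, sustained depolarization argues against this mechanism. State the medium with any conclusion.

Limits: The medium effect rests on few replicates with imipenem in E. coli and Salmonella, with potential compared only in Salmonella. The dye reads only the electrical component of PMF. Growth arrest and unequal NO exposure remain possible explanations.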